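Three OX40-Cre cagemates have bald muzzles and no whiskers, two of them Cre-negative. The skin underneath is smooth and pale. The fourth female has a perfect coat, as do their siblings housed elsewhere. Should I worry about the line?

No, this looks like barbering, and the female with the perfect coat is almost certainly the barber. Missing whiskers over smooth, uninflamed skin with one animal spared is the classic pattern, and it is common in B6 females. Two affected Cre-negative mice and normal siblings elsewhere point to the cage rather than the genotype.

Here is what I would do:

1. Photograph the muzzles and check all four mice under good light. Whisker stubs or sharply bordered bare patches, without redness or scale, fit barbering.

2. Add nesting material, a second shelter and something to gnaw. Enrichment can reduce the habit, although it rarely cures an established barber.

3. If you want confirmation or need the whiskers back, move the unaffected female out, arranging her housing with the animal care staff. You should see stubble within about two weeks and substantial regrowth in four to six, though repeatedly plucked hair can take longer or return white. She may well barber any new companions.

4. If the loss continues without her, look for a second barber, then check for rubbing on the feeder or water port. Rubbing usually leaves a patch on the bridge of the nose and would not readily explain losing every whisker.

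5. Call the vet if you see scratching, crusts or sores, or if nothing regrows after six weeks apart. That would be the time to test for mites and ringworm.

With intact skin and normal weights, it is usually fine to leave them together and note it on the cage card. I would keep these three out of behavioural tests, since whisker loss alters exploration, and avoid barbered areas for skin experiments, since plucking restarts the hair cycle.

You can carry on breeding the line as planned. Given the choice, use a different female from the barber, because the habit can run in families and she may trim her pups too.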